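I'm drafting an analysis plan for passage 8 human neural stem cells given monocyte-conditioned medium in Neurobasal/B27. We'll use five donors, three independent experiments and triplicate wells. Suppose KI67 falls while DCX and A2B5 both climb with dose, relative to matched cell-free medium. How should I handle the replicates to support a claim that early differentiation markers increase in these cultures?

Your claim would come from one culture setting, and a setting can keep cells from showing a response. For unknown reasons, Neurobasal/B27 can leave differentiation markers flat while monocyte medium lowers proliferation, which calls for a repeat with early-passage cells in KnockOut DMEM/F-12 with B27. But that error needs an unchanged marker to misread. In the outcome you describe, both rise, so the claim needs no second medium.

Analyse it as usual. Average the triplicate wells, then model each marker's percent positivity against conditioning, dose and their interaction, with experiment and donor as random effects. Don't count individual cells or fields as independent replicates. Plot each donor, and report the increases with confidence intervals, giving the medium and passage in your methods.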